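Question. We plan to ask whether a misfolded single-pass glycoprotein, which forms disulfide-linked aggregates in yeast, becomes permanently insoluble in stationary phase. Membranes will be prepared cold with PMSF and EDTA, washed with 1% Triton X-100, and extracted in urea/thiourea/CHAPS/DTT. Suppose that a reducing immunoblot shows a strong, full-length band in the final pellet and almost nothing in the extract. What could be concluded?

Model answer. An empty extract suggests proteolysis, but the strong, intact band accounts for the missing protein. More significant is that the aggregates lose their surrounding lipid before their solubility is measured. Membrane-embedded aggregates treated this way can grow and become harder to dissolve, probably because their uncovered anchors stick together. Here the wash removes the lipid, so insolubility acquired at the bench could be credited to stationary phase.

Nothing can yet be concluded about the protein's solubility in the cell. Triton washing of yeast membranes can turn aggregates that this buffer would dissolve into larger ones that resist it. Repeat with fresh membranes from growing and stationary cultures, leaving out the wash. Resuspend directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mix for an hour at room temperature, and spin at 16,000 × g for 45 minutes. Boil each pellet in 4% SDS with DTT, and blot equal proportions of pellet and supernatant.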